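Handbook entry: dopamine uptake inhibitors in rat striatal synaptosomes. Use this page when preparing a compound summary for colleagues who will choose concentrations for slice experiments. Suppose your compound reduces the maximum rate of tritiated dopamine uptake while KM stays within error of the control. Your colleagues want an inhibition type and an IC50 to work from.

1. Run inhibition curves at about KM/20 and 5 × KM. A steady KM does not guarantee steady potency. Noribogaine looks noncompetitive at the human serotonin transporter in HEK293 cells, yet its IC50 drops roughly threefold with high serotonin present during preincubation and uptake. Whether dopamine uptake in synaptosomes behaves similarly is unknown, so test it.

2. Run both curves with and without dopamine in the preincubation. This separates the effect of substrate concentration from that of earlier exposure.

3. Give every tube the same time with inhibitor, such as 10 minutes, because unequal exposure can itself move an IC50.

4. Subtract matched blanks and normalize to vehicle tubes given identical dopamine treatment, because preloading may alter uptake on its own.

5. Match the preincubation in your saturation assay so that the two assays are comparable.

6. Write the summary from the inhibition curves. If high dopamine lowers IC50 under both schedules, report an uncompetitive component. If it does so only after preincubation, report dependence on prior exposure. If all values agree within tight intervals, supply one IC50 and write "noncompetitive" for the range tested.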